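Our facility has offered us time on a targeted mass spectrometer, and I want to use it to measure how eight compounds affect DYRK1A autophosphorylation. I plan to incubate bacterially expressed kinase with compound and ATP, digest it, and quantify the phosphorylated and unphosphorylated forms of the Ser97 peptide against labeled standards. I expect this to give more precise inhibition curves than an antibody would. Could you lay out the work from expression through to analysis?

Build the experiment around cold-expressed Y319E. Wild-type DYRK1A phosphorylates Ser97 as it folds, and after purification it adds essentially none with ATP. Neither cold expression nor phosphatase treatment rescues it, so your instrument would just measure the phosphate present at the start. The mutant does gain phosphate there, likely because its glutamate stands in for a phosphotyrosine needed earlier.

1. Clone Y319E into a cold-shock vector with N-terminal GST and C-terminal Twin-Strep tags. Keep Tyr321, since an acidic residue there makes the protein aggregate.
2. Induce E. coli Rosetta(DE3)pLysS with 1 mM IPTG for 24 hours at 6 °C to keep the starting phospho-Ser97 low.
3. Purify on Strep-Tactin followed by glutathione resin, and leave the kinase bound.
4. Suspend 0.5 pmol per reaction in 100 µl of 5 mM MOPS pH 7.2, 2.5 mM β-glycerophosphate, 5 mM MgCl₂, 1 mM EGTA, 0.4 mM EDTA and 2 mM TCEP. Prepare parallel reactions to pool if the facility needs more material.
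5. At 37 °C, incubate with each compound dilution in 1% DMSO for 30 minutes, with 0.1 mg/ml BSA for 30 more, and with 100 µM ATP for two hours. Include vehicle and no-ATP samples.
6. Elute in SDS-urea buffer and run a gel to separate the kinase from BSA. Excise the whole kinase region, including shifted material, then digest it and add your standards.
7. Quantify both peptide forms, using fragment ions that locate the phosphate on Ser97. Divide the phosphorylated amount by the sum of the two.
8. Convert those fractions to activity with (compound − no ATP)/(vehicle − no ATP), and fit a four-parameter logistic curve.

However precise the curves are, regard the potencies as provisional, because the mutant can be two- to threefold less sensitive than wild type in peptide assays. Book the instrument for Y319E, and confirm the hits by adding them before cell-free translation of wild type.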